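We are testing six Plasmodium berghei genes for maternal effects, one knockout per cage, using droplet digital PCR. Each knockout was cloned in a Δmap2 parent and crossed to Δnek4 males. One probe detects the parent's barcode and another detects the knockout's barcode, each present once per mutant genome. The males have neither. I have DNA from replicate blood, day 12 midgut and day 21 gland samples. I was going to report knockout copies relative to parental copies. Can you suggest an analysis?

First test whether the parental barcode behaves neutrally in mosquitoes. For each sample, calculate parental copies/(parental + knockout copies), and plot the replicates by stage. Equal inheritance predicts 0.5, and your blood samples show how much scatter to allow.

A mutation chosen to eliminate male fertility can still matter after mating. Δmap2 crossed to Δnek4 tends to give a steady half in blood but a reduced, unstable fraction in midguts and glands. Droplets count the same DNA that sequencing would. Your proposed ratio would therefore have a shrinking denominator, making harmless knockouts look enriched and potentially hiding real defects.

Because each cage contains only one knockout, that gene can also move the fraction. Add a cross carrying a barcode at a known neutral site in the same parent, so that you can isolate the parent's contribution. This also provides a local check on an effect for which evidence is still sparse.

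If that control falls or fluctuates, rebuild in Δhap2, the preferred parent, and verify it through day 21 too. Meanwhile, treat all six results as provisional, because a different reference probe cannot remove genetic interactions.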